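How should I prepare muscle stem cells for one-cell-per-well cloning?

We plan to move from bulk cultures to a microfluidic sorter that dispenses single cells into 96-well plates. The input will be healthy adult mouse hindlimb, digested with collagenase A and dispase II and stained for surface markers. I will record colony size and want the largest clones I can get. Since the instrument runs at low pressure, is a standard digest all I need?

Gentle dispensing comes too late to prevent the stress of digestion, which activates p38 and JNK in these cells within 40 minutes. Isolate them in 10 µM SB202190 together with 2.5 µM SP600125. This improves recovery, survival and expansion, and only the combination enlarges colonies.

Use those concentrations in the enzyme mix, red cell lysis buffer, antibody mix and the suspension you load. Harvest and wash buffers take a tenth as much. Two 20-minute digestion rounds at 37 °C are workable. Grow the clones in drug-free medium.

Is it sure to work? The benefit is established for your tissue and enzymes, so expect it, but no, its size on your setup is not guaranteed. Nor can you count on other p38 or JNK inhibitors, as these two may act partly through additional targets. To measure your own gain, split muscle from several mice between the drugs and matched DMSO, keep digestion and gates identical, and compare live yield per gram and colony size. That tells you whether they help, though not how.

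Start your cloning with both drugs present from harvest.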